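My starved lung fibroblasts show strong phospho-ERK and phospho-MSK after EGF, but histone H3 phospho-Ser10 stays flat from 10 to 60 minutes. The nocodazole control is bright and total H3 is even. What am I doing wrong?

My best bet is your antibody. In starved lung fibroblasts, EGF can induce Ser10 phosphorylation mainly beside dimethylated Lys9, which blocks many phospho-Ser10 antibodies. Lys9 or Lys14 acetylation blocks some too. Nocodazole only proves that yours sees mitotic H3.

Reblot the same samples with a peptide-validated H3K9me2S10ph antibody. This pattern may not hold everywhere, so check by running your current antibody alongside. If neither rises, try an H3S10ph/K14ac antibody, or one shown to tolerate neighboring acetylation. Include 50 ng/mL anisomycin for 30 to 60 minutes as an interphase positive control.

The other likely cause is residual mitotic cells swamping the response. Stain a coverslip, and if you see bright mitotic figures, grow to confluence and starve for 48 hours. If blots stay flat, quantify interphase nuclei by immunofluorescence with the new antibody, or try H3S28ph, another MSK target.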